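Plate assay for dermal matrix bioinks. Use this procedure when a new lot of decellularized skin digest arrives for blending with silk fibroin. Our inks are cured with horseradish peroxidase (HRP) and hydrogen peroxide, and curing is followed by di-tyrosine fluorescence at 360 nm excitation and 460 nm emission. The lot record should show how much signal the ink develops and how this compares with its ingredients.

1. Plate silk, each ink, and digest alone at every working concentration, with identical HRP and peroxide doses. Reacting matrix can lose background for around ten minutes, increasingly so with more peroxide. Starting readings and peroxide-free blanks overlook this.
2. Include digest without HRP to measure drift.
3. Read before peroxide, directly after, and at least every five minutes to catch the decline. Use the first reading as F(0), or the second if dilution is appreciable.
4. Locate the averaged digest trace's minimum, tmin. The evidence comes from meniscus, so check every skin lot. Without a dip, subtract baselines normally.
5. From tmin onward, express digest wells as F(t) − F(tmin), so the loss does not mask later gains. Record D = F(0) − F(tmin). Crosslinking during the dip is unresolvable.
6. Express silk and inks as F(t) − F(0). Compare each ink with the summed silk and digest curves, because mixtures may not be additive.
7. Mark a conclusion unresolved if adding D to the ink's plateau changes it.
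8. Verify setting separately, since fluorescence can rise without gelation.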